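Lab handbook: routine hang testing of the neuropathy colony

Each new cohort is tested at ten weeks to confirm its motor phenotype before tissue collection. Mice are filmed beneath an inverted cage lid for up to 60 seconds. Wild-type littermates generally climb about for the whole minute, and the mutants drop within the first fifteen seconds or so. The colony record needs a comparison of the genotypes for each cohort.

1. Keep the standard lid test. It misleads when impaired mice match controls by staying still and anchoring their hind paws and tails. These mutants fall early, so the deficit is already visible and a thin-rod test is unnecessary.
2. Invert the lid over padding and time each fall, using consistent handling so that cohorts are comparable.
3. Compare genotypes with full-minute hangs treated as censored, because those mice had not yet fallen.
4. Report impaired hanging performance, since the task involves more than muscle force alone.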